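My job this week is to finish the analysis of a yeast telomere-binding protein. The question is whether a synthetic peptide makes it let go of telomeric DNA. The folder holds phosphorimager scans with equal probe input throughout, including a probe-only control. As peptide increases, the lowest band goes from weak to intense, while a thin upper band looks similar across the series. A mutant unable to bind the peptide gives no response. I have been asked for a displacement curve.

That thin upper band is not fading. If the soluble complex supplied the new free DNA, it ought to shrink, so I need to look for another source. The peptide could be preventing nonspecific precipitation. The mutant is no reassurance, because the peptide would have to bind for that too.

I will reopen the uncropped scans and box the free band, complex, smear and wells separately. My denominator will be the whole probe-only lane, so that material which never reached the gel shows up as a shortfall from one. If the shortfall or well counts decline as free DNA rises, a displacement curve would probably be describing solubility.

One steady band does not prove this. I will spin reactions with and without peptide, compare counts in the liquid before and after, and see whether nontelomeric DNA gets lost too.

Then I need solution titrations on cleared samples, under conditions where little pellets, with no peptide, saturating peptide and a nonbinding version. I will call it displacement only if Kd rises well beyond replicate scatter and the control peptide's effect.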